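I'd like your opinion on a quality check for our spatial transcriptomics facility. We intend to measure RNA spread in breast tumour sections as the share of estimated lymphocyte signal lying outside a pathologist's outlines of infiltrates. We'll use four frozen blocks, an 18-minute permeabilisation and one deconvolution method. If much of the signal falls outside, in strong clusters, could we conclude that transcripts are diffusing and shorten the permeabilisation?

Your measure assumes that every real source has been catalogued. When the catalogue is made by eye, sources can be left off it, and their perfectly good signal is then booked as an artefact.

In your case the catalogue is the pathologist's drawing, which can miss entire dense infiltrates. Those would inflate your estimate of spread, and the more faithfully the assay detected them, the worse it would look. You might shorten a sound permeabilisation and lose RNA for nothing. Diffusion is possible, but that result wouldn't establish it.

Find out first whether lymphocytes lie under the clusters. Take the unmarked spots with outlying high estimates, an equal number of random spots, and some from within the outlines. Shuffle their spot-sized image crops and have a different pathologist score infiltration from 1 to 3, without the estimates or group names. Scores above the random set by a one-sided rank-sum test, and similar to the outlined set, indicate incomplete outlines. Pursue diffusion if the candidates instead look like the random spots, particularly where they border known infiltrates.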